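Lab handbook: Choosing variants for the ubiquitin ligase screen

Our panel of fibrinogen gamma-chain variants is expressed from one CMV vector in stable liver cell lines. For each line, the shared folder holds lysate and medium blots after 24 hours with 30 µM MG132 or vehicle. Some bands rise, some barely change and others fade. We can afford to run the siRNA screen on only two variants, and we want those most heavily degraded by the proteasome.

Do not rank the variants by band ratio until you know what happened to their transcripts. Prolonged, concentrated MG132 can reduce mRNA even from a constitutive promoter, lowering protein severalfold inside and outside the cell. A true substrate could therefore finish last.

1. **Measure transgene mRNA for every blotted condition.** Cellular protein approximates translation rate × mRNA / (degradation rate + secretion rate), so the band ratio mixes synthesis with removal. Use DNase and controls without reverse transcriptase, because vector DNA amplifies. Report 2^(−ΔΔCt) after checking reference genes at equal RNA input.
2. **Mark variants whose mRNA and protein both fall as unresolved.** Their blots cannot qualify or disqualify them. Also question rising bands accompanied by rising mRNA, since MG132 stimulates CMV expression in some cells.
3. **Find a gentler treatment and repeat the panel.** Try 1–10 µM for 2–8 hours with matched vehicle. Keep the mildest condition that accumulates polyubiquitin and preserves viability and transcript. Address weak signals with better detection, because longer exposure brings back the risk.
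4. **Quantify lysate, medium and insoluble pellet.** Altered secretion or aggregation can change a lysate band without any change in destruction.
5. **Include an unrelated reporter in the same vector.** A fall in its mRNA points to a promoter-level or global effect. Any proposed NF-κB explanation needs IκBα and nuclear p65 measurements, because NF-κB transcript levels do not show activity.
6. **Run short chases on the leading and unresolved variants.** Use MG132 and the more selective epoxomicin separately. Send forward the two variants whose loss is most clearly slowed by both in viable cells, because that result concerns turnover itself.

The evidence for transcript loss covers few conditions and does not exclude toxicity or identify a mechanism. This procedure is precautionary, so verify the mRNA response in each line.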